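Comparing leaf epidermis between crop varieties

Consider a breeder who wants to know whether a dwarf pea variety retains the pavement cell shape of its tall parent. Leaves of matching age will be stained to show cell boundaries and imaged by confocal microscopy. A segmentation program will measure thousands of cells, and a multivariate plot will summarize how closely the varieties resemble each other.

Before accepting that the varieties are alike, outline some cells that the program had no part in choosing. Take a few fields from each variety, hide their identities, and draw a line from corner to corner. Trace every sharply focused cell that meets the line. Also display the program's boundaries over the raw images, which costs little and exposes obvious errors.

The reason comes from membrane-stained Arabidopsis. There, PaCeQuant frequently gives smaller, less lobed cells than this kind of tracing, and a cotyledon mutant that traces as more lobed can overlap wild type in a principal component plot. In pea, or with another program, a similar discrepancy is something to anticipate and check.

For both sets of outlines, compare area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower ratios usually mean stronger lobing. Agreement supports continuing automatically. Disagreement justifies tracing the full image set, although it does not identify the more accurate method.

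Finally, test the measures individually with plants as replicates, and describe the varieties as alike only when the confidence intervals leave no room for an important difference.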